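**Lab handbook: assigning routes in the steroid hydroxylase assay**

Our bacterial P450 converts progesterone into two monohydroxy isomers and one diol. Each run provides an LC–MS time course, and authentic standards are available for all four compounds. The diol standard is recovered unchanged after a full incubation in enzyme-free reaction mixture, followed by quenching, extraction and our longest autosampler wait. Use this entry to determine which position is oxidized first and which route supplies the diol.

Treat both monohydroxy compounds as enzymatic products. That reading becomes unsafe when a doubly oxidized product, such as a dihydroxyguanidine, reverts on its own and mimics an intermediate. Our diol survives both incubation and handling, so there is no need to age and remeasure the extracts.

1. Convert peak areas to concentrations using each compound's calibration curve, because isomers can ionize differently.
2. Sum substrate and products at every time point. A falling total points to extraction losses or an unmeasured product.
3. Fit the initial formation rate of each monohydroxy isomer, and report the ratio as the site preference. Use early points because the second oxidation later drains the two pools unequally.
4. Incubate each isomer separately with enzyme at matched concentrations and measure diol formation. The most abundant isomer may simply be the one that is consumed slowly.
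5. Draw a solid arrow for each conversion observed. If both isomers form from progesterone and both yield diol, show a branched pathway, since both routes are available to the enzyme.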